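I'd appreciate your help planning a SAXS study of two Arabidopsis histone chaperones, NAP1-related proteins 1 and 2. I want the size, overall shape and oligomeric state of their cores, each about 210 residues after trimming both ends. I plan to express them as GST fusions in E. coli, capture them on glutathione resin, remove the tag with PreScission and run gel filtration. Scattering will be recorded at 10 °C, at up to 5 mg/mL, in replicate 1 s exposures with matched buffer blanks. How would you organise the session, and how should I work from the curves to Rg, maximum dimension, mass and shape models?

Your cores should be roughly 24 kDa each, and the NAP1 fold normally dimerises through a long helix, so I'd plan around particles of about 48 kDa.

Aggregation is worth sizing up because scattering weights particles by mass: just 2% of the protein in clusters of ten dimers would raise I(0) by about 18%. However, trimmed, acidic, freshly gel-filtered cores at 10 °C and up to 5 mg/mL are unlikely to aggregate badly, and dilution and frame comparisons should expose it. Free GST is less visible, since its roughly 52 kDa dimer could co-elute and give a believable mass. It would need to be a sizeable fraction to alter the shape, and on-column cleavage or a second glutathione pass should prevent that.

For the session, spin the peak fractions, measure their concentrations and use the gel filtration buffer as the blank. Run water or BSA for calibration, then each protein at about 0.5, 1, 2.5 and 5 mg/mL, bracketed by blanks. Average only frames that show no drift, subtract buffer and overlay the concentration-normalised curves. If the lowest angles show mild concentration dependence, extrapolate to zero concentration or merge dilute low-angle data with concentrated high-angle data.

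I expect your plan to work and show two elongated, headphone-like dimers, with Rg roughly 3 nm and maximum dimension roughly 9 to 11 nm. Obtain Rg and I(0) from a Guinier fit with qRg below 1.3, then find Dmax in GNOM from a P(r) that falls smoothly to zero and gives a matching Rg. Compare masses from calibrated I(0), Porod volume and volume of correlation, dividing by sequence mass for the oligomeric state. Check flexibility with a dimensionless Kratky plot, then cluster and average about 20 DAMMIF models, first in P1 and then in P2. Finally, fit atomic dimer models with CRYSOL, including any missing loops.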